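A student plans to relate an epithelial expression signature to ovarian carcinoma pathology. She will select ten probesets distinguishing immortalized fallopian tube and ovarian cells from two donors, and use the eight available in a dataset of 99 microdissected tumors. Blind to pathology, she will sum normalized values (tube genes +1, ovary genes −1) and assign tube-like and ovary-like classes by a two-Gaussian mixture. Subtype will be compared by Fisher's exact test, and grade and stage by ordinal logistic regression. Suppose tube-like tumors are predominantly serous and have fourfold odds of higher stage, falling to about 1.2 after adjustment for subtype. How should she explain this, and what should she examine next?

I'll start with what the signature has been through. Immortalization and culture can alter proliferation and differentiation genes, so a few probesets from two donors might partly reflect handling. Microdissection limits stromal contamination, and losing two probesets mainly costs precision. None of this readily manufactures an association with pathology in independent tumors scored blind, although it does limit how literally I can read "tube-like" as ancestry.

Then I wonder about the mixture model, which returns two classes even if the score is a continuum. Moving the cutoff would reassign borderline tumors and shift the odds ratios somewhat. But the boundary is chosen without pathology, and dichotomizing usually weakens a relationship. It is unlikely to create both strong serous enrichment and a stage association that disappears specifically on adjustment for subtype.

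That pattern has a simpler source. Serous carcinomas usually present at advanced stage, while endometrioid, clear cell and mucinous tumors more often present early. Any marker enriched in serous tumors inherits their stage distribution, and going from 4 to 1.2 removes nearly nine tenths of the association on the log-odds scale.

I would have her report that subtype composition largely explains the stage association, with little evidence of independent aggressiveness, although 99 tumors cannot exclude a modest effect. Next she should examine stage and grade within subtypes using the continuous score, particularly separating high-grade from low-grade serous disease. She should then check the signature in uncultured normal epithelia and an independent tumor cohort. The resemblance is compatible with a tubal origin for serous cancers, but could also reflect acquired differentiation.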